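A preparation distorts a sample whenever the things being measured differ in their chances of being kept. In red deer, skinning takes the nodules of one Onchocerca worm with the hide but leaves most of another species on the carcass. Hides alone therefore give a false picture of which parasites are present.

Likewise, the protein vimentin forms large bundles with zinc, yet electron microscopy shows little of them. They probably fail to attach to the specimen grid or are washed off, so successful assembly looks like failure.

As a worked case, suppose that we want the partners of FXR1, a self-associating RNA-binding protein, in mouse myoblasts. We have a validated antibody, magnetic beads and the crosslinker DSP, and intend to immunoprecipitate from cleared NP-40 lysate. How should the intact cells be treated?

Clearing divides the lysate as skinning divides the deer, and crosslinking may decide which side the bait takes. The largest assemblies, like the vimentin bundles, could go unseen, shortening the partner list. Since the beads need soluble complexes, we must prevent the loss as well as locate it.

The dose has to come from experience with a relative. An FMRP fragment mostly pellets at a conventional 0.5–1 mM DSP, probably as networks, but remains soluble at 1–10 µM. FXR1 is only suspected of behaving similarly. Start near 10 µM for 30 minutes at room temperature and titrate across 0.5–100 µM, because a few twofold dilutions from 1 mM could miss the window. Blot pellets beside supernatants, take the highest dose that preserves untreated solubility, and check whether it improves recovery of a known partner.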